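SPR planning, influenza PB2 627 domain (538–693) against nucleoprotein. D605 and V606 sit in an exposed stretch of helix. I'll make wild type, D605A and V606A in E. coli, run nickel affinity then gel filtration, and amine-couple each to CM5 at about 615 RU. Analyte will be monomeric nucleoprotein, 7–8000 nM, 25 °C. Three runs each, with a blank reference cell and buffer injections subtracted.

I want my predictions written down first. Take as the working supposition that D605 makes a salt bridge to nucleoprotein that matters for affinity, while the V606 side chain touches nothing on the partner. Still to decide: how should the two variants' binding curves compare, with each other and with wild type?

SPR reports mass accumulating at the surface. For 1:1 binding, the equilibrium response is half maximal when the nucleoprotein concentration equals KD, and the maximum depends on how much active domain is coupled. The domain is about 17 kDa and nucleoprotein about 56 kDa, so 615 RU gives a theoretical ceiling of roughly 2,000 RU. Random amine coupling will lower that, so I will compare fitted KD values and curves normalised to each surface's capacity.

Alanine removes the side chain beyond the beta carbon. At 605, that deletes the carboxylate and the salt bridge. At 606, it removes two methyl groups that, on my supposition, contribute nothing to the interface.

Could either change unfold the domain and cost binding that way? That would be likely for a buried core residue, but this stretch is exposed, and alanine favours helix more than either aspartate or valine does. Losing a little local packing should not unfold a stable domain at 25 °C, and gel filtration will already reveal and remove aggregates. I expect both variants to fold normally.

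A useful surface salt bridge is worth roughly 0.5–2 kcal/mol, which corresponds to about a twofold to thirtyfold change in KD. The direction is therefore predictable, but the size is not. If wild-type KD is near 1 µM, a tenfold loss would leave D605A less than half saturated at 8 µM, and I might only be able to give a lower limit for its KD.

**Prediction:** V606A will overlay wild type within run-to-run error. D605A will bind more weakly than both, with smaller responses at subsaturating concentrations, a binding curve shifted to the right, and probably faster dissociation. The affinity order will be wild type ≈ V606A > D605A.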